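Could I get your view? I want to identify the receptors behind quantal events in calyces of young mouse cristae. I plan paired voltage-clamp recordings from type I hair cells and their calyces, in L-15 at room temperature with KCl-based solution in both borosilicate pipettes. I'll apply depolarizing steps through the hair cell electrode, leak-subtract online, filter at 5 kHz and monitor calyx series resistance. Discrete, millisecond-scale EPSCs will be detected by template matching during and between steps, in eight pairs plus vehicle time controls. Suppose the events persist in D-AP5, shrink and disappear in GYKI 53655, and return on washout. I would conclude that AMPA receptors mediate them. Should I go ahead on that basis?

The unusual feature of this synapse is that the calyx encloses the hair cell, so potassium accumulation and electrical coupling can produce postsynaptic currents without vesicle release. Could those fool the template? They should mainly follow the voltage step, as should leak-subtraction artefacts. Neither readily explains discrete millisecond events that also occur between steps and reversibly disappear in GYKI.

Next I wonder whether events could vanish without their receptors being blocked. Hair cell dialysis can run down release, and rising series resistance can push small events below detection. However, vehicle time controls and resistance monitoring address both, and rundown would not reverse on washout. A presynaptic drug action would be harder for those controls to catch, but reduced release should chiefly make quanta rarer. Their shrinking before disappearing points to a postsynaptic block.

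High internal chloride could make GABA or glycine currents inward, but GYKI should not abolish those. Kainate receptors are a closer alternative, since high concentrations of GYKI 53655 can inhibit some subtypes. At ordinary blocking concentrations, though, it strongly favours AMPA receptors, and complete loss of fast events fits that explanation much better.

Finally, L-15 contains magnesium, so NMDA receptors could be largely silent at a negative holding potential. Persistence in D-AP5 therefore would not show that they are absent. That doesn't undermine your claim, which concerns the receptors carrying the events you detect. Likewise, room temperature and young tissue may affect kinetics and event frequency without changing the logic of the block.

I would go ahead as planned. If the events shrink, disappear and recover as described, I would be quite confident that AMPA receptors mediate them under your recording conditions, with only a small risk of misidentification.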